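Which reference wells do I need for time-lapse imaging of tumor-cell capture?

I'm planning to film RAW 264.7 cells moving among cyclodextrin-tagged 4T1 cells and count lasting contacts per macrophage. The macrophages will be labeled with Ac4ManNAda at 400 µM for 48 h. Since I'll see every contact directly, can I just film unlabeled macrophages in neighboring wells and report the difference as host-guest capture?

Best answer: The camera shows you a contact, but it can't show you why it formed. Your labeling activates RAW 264.7 cells even with no cyclodextrin around. Their migration, F-actin and CD86 end up in about the same range as after LPS, and more mobile cells could rack up contacts simply by meeting more targets.

Put the same labeled suspension in three sets of wells. Add ordinary 4T1 cells to the first, tagged cells (50 µM DSPE-PEG2000-β-CD for 2 h) to the second, and tagged cells pre-blocked with excess amantadine to the third. Match the densities, use a 1:1 ratio and film for 4 h.

On a cyclodextrin-free side plate, compare CD11b and CD86 after 48 h of label, vehicle, 400 µM amantadine or 2 mM ManNAc. The activation follows adamantane rather than plain ManNAc, although how it is triggered remains unsettled.

Expect the block to remove much, but not all, of the added capture. Report the contacts it removes above the ordinary-4T1 level as your conservative figure for host-guest capture.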